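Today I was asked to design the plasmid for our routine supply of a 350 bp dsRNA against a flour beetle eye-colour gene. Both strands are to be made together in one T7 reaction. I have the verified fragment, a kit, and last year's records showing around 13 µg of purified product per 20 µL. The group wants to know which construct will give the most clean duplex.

Most people would put a T7 promoter on each side of the fragment, pointing inward. That is easy cloning, but the polymerases probably get in each other's way. I can expect something like three to seven times the yield if they travel apart through separate copies.

My map will therefore read: leftward triple terminator, target, leftward promoter, 225 bp spacer, rightward promoter, target, rightward triple terminator. I must keep sense on top in both targets, since flipping one would give me only one kind of strand. I may order the halves separately, and I will check that neither repeat is lost.

After cutting the backbone, I will transcribe 250 fmol per 20 µL for two hours at 37°C. DNase and RNase T1 come before purification, because terminators need trimming to deliver cleaner duplex than run-off.

Then I will calculate micrograms from A260 × 46.5 × dilution factor × mL and assess the full-length share on a native gel. The advantage is established under only limited conditions, so last year's template gets a parallel tube.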